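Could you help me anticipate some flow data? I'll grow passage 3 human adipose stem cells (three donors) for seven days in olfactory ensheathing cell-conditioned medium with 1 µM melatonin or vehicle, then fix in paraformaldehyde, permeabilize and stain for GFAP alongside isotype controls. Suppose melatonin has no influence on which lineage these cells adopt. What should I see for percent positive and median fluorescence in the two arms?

Both arms receive the same conditioned medium, so any GFAP it induces should appear in both. If melatonin doesn't affect lineage, a difference would need another route, such as toxicity that selectively removes cells or raises their autofluorescence. That is very unlikely at 1 µM. Although this exceeds plasma levels, it is a routine, well-tolerated culture dose, and cytotoxicity generally takes concentrations hundreds to thousands of times higher. Seven days of exposure doesn't close that gap, and the solvent is matched by your vehicle control.

The absolute GFAP level can't be predicted, because it depends on the donor, the batch of medium and the antibody. Donors may well differ from one another more than the arms do, so compare within each donor using the same isotype-based gating.

You should see overlapping GFAP histograms, with essentially the same percent positive and median fluorescence in both arms. Paired differences should scatter around zero percentage points, and the melatonin-to-vehicle ratio of medians should be close to one.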